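A trained mouse stops attending and picks the left spout again and again, right or wrong. Such spells supply so many of its mistakes that, over a whole session, it can seem to repeat errors. Analyse its attentive trials separately, and it may turn out to switch sides after them.

When contributions pull in opposite directions, their combined value can conceal either one.

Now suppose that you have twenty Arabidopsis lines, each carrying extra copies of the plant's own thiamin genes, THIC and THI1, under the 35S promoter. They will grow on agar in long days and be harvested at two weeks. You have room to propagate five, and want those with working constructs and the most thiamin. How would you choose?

Ask first whether your measurement would have more than one source, because a fall in one can pay for a rise in another. Primers in the coding region count transgenic and native messages together, as the session score counts attentive and inattentive trials. You could therefore throw out an excellent line for looking ordinary.

In these plants, both totals can stay near wild type while free thiamin rises more than tenfold. Apparently the native copies are turned down, even THI1, which lacks the vitamin-sensing riboswitch that represses THIC.

The mouse's trials can be sorted afterwards, but your transcripts must be distinguished at the bench. For each gene, add primers for a transcribed region unique to the construct, and confirm that wild type gives no signal. From the same plates, measure free thiamin, its monophosphate and its pyrophosphate individually by LC–MS/MS. Choose your five on transgene expression and those vitamin measurements.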